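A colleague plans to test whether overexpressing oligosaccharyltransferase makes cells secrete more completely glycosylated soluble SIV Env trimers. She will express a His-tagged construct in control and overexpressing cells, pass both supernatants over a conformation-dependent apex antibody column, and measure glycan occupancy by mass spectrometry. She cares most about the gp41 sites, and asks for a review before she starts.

Every trimer she measures must first bind an antibody, yet her question concerns everything the cells secrete as trimer. HIV-1 BG505 SOSIP purified on the apex antibody PGT145 reads over 20% higher in occupancy at a few sites than tag-purified trimer, probably because the antibody selects better-glycosylated molecules. Distant gp41 sites are among them. Her SIV protein and antibody may behave differently, but a similar effect would make the controls look nearly full and mask any benefit of overexpression.

She should divide each harvest, sending half over her column and half through Ni-NTA followed by size exclusion to separate trimer from monomers and dimers. She should then compare the routes at every site and calculate the overexpression effect within each route. Agreement within measurement error lets her use either. A gap that recurs in a second harvest calls for both values, labeled by route, since the tag estimate need not be the truer one. I recommend going ahead once both cell lines have the second purification.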